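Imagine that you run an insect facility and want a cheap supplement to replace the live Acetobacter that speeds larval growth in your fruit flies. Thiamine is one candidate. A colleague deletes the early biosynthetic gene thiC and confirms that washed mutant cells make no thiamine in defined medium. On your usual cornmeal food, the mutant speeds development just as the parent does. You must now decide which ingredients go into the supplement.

Crossing off thiamine now could remove the ingredient you need. Food may contain its pyrimidine precursor, HMP, which a thiC mutant can still convert into vitamin. Before formulating anything, delete the downstream gene thiE in the same parent and compare all three strains on cornmeal, checking bacterial numbers. Then culture each with and without HMP, measuring thiamine and larval benefit alongside solvent and HMP-only controls. If only the thiE deletion slows development, and HMP rescues thiC but not thiE, thiamine probably matters and belongs in your trial supplement.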